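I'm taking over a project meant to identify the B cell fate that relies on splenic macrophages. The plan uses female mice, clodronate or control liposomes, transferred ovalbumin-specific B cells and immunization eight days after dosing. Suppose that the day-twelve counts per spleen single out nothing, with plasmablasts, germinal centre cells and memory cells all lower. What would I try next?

Before changing the antigen dose, I'd question reading the entire treatment difference as the work of one target. An intervention can also move a background quantity on which every measurement rests. In neurons, a chloride channel blocker can actually raise internal chloride, probably because it also changes membrane voltage.

My background quantity is the spleen's stock of B cells. Clodronate can drain it severely, even twelve days after injection, though why is unknown. That could pull down all three counts and bury one selective defect inside an apparent general failure of priming. Results differ among labs, so I'd have to establish whether it happens here.

My next move would be reanalysis. I'd plot total B cells per spleen as a separate finding and, if they're down, express each donor subset against its own spleen's total. I'll include unimmunized recipients of both treatments now, to test whether donors shrink along with the host pool. A fate that specifically needs macrophages should fall both after normalization and as a share of all donor cells.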